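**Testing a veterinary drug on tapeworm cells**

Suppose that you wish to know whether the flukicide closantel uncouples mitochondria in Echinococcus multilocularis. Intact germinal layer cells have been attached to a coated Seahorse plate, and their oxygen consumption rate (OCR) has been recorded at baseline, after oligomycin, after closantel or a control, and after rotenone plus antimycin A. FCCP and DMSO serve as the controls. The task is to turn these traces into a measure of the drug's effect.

These cells can respond to uncouplers without responding to rotenone plus antimycin A. Subtracting the final rate as non-mitochondrial would then erase real respiration. Because the evidence comes from a single laboratory, first test the inhibitors against vehicle, using stocks proven on mammalian cells.

If OCR does not fall, omit the subtraction. Calculate (after − before) / before from the readings on either side of each well's closantel injection, provided the earlier reading clearly exceeds cell-free background. Treat the controls identically. A rise beyond that with DMSO supports uncoupling when TMRE staining also shows loss of membrane potential.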